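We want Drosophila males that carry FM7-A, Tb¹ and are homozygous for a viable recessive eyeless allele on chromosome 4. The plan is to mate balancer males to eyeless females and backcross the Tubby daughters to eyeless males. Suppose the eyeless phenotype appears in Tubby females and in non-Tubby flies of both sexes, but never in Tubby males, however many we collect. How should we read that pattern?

Most people would first multiply probabilities. Half the sons get the balancer, and half of those get their mother's eyeless fourth, so an empty class looks like bad luck or a lethal interaction. But this calculation assumes that the whole balancer travels together. FM7-A, Tb¹ is known to occur as an X;4 translocation, so derive the classes again with two pieces.

1. Name the pieces. Ts(1) is most of the X and carries Bar and Tubby. Ts(4) is an unmarked fourth carrying the X tip and rDNA.

2. Write out the mother of the backcross. If she inherited both pieces, she is Ts(1)/X; Ts(4)/ey. If she lacks Ts(4), she contributes no living balancer sons.

3. List the eggs of a mother with both. They carry Ts(1) with Ts(4), Ts(1) with ey, a normal X with Ts(4), or a normal X with ey. Do not assume equal frequencies.

4. Add sperm carrying Y and ey. The first egg gives a living Tubby son who is heterozygous for ey. The second gives a homozygote who lacks essential X-tip genes and dies. The expected eyeless fraction among living Tubby sons is therefore zero.

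5. Add sperm carrying X and ey. The paternal X supplies the tip, so the second egg can now give a living eyeless Tubby daughter, though she may be less viable.

6. Finish with the normal-X eggs. Both give viable offspring, some of which carry Ts(4) unnoticed.

The derived classes match the supposed pattern, and more bottles cannot fill a class that dies. If males with this particular balancer are essential, Dp(1;f)1187 supplies the tip and restores viability, although their yield and fertility aren't established.

Read the result as the translocation. First try rebuilding with another X balancer, replacing the fourth chromosomes as well so that Ts(4) is removed.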